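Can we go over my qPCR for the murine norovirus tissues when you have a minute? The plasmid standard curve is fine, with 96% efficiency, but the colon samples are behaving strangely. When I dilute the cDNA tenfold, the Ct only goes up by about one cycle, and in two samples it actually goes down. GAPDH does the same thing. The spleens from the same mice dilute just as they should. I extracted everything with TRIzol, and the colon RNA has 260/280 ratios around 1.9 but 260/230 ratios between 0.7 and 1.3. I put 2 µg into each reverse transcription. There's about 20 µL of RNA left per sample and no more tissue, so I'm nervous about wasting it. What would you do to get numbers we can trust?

Your colon samples almost certainly contain a PCR inhibitor. A tenfold dilution should add about 3.4 cycles, and a smaller shift in both targets means you're diluting out inhibition. The low 260/230 suggests guanidine or phenol carryover, although colon polysaccharides can contribute too. Don't use the current colon Cts, even normalized to GAPDH, because the two assays may be inhibited differently.

1. Start with the cDNA, which costs no RNA. Run a few samples, including the worst two, at 1:10, 1:100 and 1:1,000. Spike a known amount of plasmid, well above the viral signal, into parallel wells and water. A dilution is usable when the spike is within about half a cycle of the water control and the next dilution shifts as expected.

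2. Check the reverse transcription too, since diluting cDNA can't repair inhibition at that step. For those samples, compare 500 ng and 100 ng of RNA, ideally with a fixed amount of unrelated RNA spike. If the spike matches a clean control and the targets scale with input, lower input and dilution may be all you need.

3. If inhibition persists or dilution loses the virus, clean up 5 µL from one or two samples on a silica RNA cleanup column, with an extra wash and a dry spin, eluting in about 15 µL. Alternatively, reprecipitate with sodium acetate, ethanol and glycogen, and wash twice with 75% ethanol.

4. If that fails, suspect polysaccharides and precipitate with 2.5 M lithium chloride for at least 30 minutes at -20°C, then spin cold and wash with 70% ethanol. Go straight to this if the mice received DSS, a potent inhibitor.

Once a method passes, use it for all the colons, keeping half of each RNA in reserve. Requantify with a fluorescent dye, since phenol inflates absorbance readings, and use about 500 ng per reaction with no-RT controls. Report copies per µg of RNA, and call a sample below detection only if its spike amplifies normally.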